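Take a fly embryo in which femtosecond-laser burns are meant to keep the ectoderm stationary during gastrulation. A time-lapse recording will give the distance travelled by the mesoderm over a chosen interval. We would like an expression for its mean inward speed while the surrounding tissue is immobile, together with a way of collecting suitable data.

Focus at the epithelium–vitelline membrane interface, refocus with the curvature, and track each anchor. Experience at the microscope, without matched testing, is that such anchors can last through invagination, whereas those 2–5 μm deeper resist and then detach.

With release at time r in a recording of length T, displacement is

D(T) = v_held × r + v_free × (T − r).

Thus D(T)/T overestimates restrained speed whenever freed tissue moves faster. Find the first detachment or tear on kymographs sampled every 15–20 s, and report D(r)/r, setting r = T for intact anchors.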